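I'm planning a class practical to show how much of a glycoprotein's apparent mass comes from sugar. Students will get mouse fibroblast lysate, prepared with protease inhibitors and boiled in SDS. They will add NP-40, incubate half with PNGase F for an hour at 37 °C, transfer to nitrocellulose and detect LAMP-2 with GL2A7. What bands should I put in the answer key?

Most people would worry about proteolysis during the warm incubation, but your inhibitors and boiling make that unlikely. I'm more concerned that the students will chemically change a molecule and then rely on a single reagent to find it. Recognition depends on a small local feature, and a variant lacking that feature can be plentiful yet invisible.

Sugar analysts meet this in zebrafish eggs. An enzyme used to detect terminal galactose fails to cut when that galactose sits on another galactose, so a sugar that is present gets scored as missing. Your students could likewise miss the stripped protein and conclude that the enzyme destroyed it.

Provisionally, write down a broad untreated band at 100–110 kDa and a blank digested lane. The protein should move to about 40–50 kDa, but GL2A7 can lose its signal after PNGase F, probably because digestion alters its binding site. The evidence is thin and labs disagree, so rehearse before printing the key.

Run a digest beside a mock given the same heating without enzyme, and probe for LAMP-1 with C54H11 as well. A normal mock and a strong, shifted LAMP-1 band would suggest that any blank reflects lost binding. To confirm that and show students the LAMP-2 shift, try an antibody against the unglycosylated cytoplasmic tail, matched to your cells' isoform and verified on the digest.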